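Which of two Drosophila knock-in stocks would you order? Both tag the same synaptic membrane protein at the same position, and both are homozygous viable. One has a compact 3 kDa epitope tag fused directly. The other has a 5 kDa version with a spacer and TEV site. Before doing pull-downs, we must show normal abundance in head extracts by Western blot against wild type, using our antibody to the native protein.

Best answer: Either way, your validation sets a modified protein against an unmodified one. Such a comparison mixes up how much is present with how readily it is detected, and one measurement can't separate the two. It helps greatly if the modification can be undone in the sample.

There is a concrete reason to care. A tag of roughly 5 kDa smears the mouse receptor GluA2 on blots and makes normal levels look significantly reduced, and cutting it off removes the deficit. The mechanism is unknown, and one protein can't predict yours. Still, being small doesn't clear either tag, and tags sometimes do reduce expression. A weak band from the first stock would leave you unable to tell which had happened without a separate assay.

Order the second, because it lets you judge abundance with the tag gone. Homogenize knock-in and wild-type heads without SDS, heating or cysteine-alkylating inhibitors, and split every extract between TEV and mock treatment. Try one part enzyme to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C, and use more if tag signal persists on the protein. Denature afterward and run everything together, across several independent collections of flies. An artifact should vanish with digestion and a true reduction should remain, so accept or reject the stock on the cleaved comparison.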